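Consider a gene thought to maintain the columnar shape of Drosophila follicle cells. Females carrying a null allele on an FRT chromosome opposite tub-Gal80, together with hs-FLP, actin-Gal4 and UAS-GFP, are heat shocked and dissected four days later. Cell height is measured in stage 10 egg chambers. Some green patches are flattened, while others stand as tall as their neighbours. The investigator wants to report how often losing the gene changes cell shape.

Counting green patches could underestimate penetrance. From stage 6, non-mutant follicle cells can turn green, probably because actin-Gal4 overwhelms Gal80. The evidence is anecdotal, so check matched flies lacking FLP. Ordinarily, score before stage 6. Because columnar shape develops later, remake these clones using loss of ubiquitin-driven nuclear RFP. Separate ovarioles gently with needles and pipette only after fixation, since damage can strip markers from healthy-looking cells. Look for brighter twin spots, and check identically handled ovaries that cannot form clones. If tall "mutants" disappear at stage 10, they were probably mislabelled.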